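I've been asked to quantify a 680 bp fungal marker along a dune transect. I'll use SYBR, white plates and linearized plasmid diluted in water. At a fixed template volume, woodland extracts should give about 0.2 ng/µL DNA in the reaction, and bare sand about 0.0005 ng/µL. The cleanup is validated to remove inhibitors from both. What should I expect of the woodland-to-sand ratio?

Woodland humus would normally make me fear an undercount, but the cleanup deals with that.

What strikes me is that the background changes along with the thing I'm measuring, and my reference resembles only one end of the range. When background influences response, the matching end reads about right and the other end doesn't. The error then fails to cancel in a ratio.

For long SYBR products, reactions with very little total DNA can run at much lower efficiency. Adsorption to plastic or reduced crowding might explain it, but neither is proven. My plasmid and sand wells are both in that condition, whereas the woodland wells should amplify better and cross the threshold disproportionately early. So I expect woodland counts, and the ratio, to be inflated, perhaps severalfold. I'd be crediting the trees with fungi that aren't there, and the standard curve could look fine throughout.

I'll include pUC19 at 0.05 ng/µL final, after checking it for primer sites. It must go into the master mix for every well. Putting it only in the standard diluent would leave the sand samples behind and make them read low. Since some mixes don't respond, I'll first run both soils and high and low standards with and without it. From unsubtracted fluorescence, I'll estimate baselines and fit each curve's exponential phase. I want all three template types agreeing, within 70–110%, before I calculate any ratio.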